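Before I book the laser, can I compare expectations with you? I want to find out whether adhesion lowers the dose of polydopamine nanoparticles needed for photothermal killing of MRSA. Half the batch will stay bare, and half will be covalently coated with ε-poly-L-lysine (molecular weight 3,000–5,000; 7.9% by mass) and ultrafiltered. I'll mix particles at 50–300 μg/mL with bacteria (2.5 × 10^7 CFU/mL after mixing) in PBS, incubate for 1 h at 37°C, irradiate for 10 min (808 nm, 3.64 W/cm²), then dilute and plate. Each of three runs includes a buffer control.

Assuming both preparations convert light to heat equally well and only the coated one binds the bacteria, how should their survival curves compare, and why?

Your coating could do more than attach the particles, because ε-poly-L-lysine is itself antimicrobial. At 7.9%, you are supplying about 4–24 μg/mL, which overlaps the range where free peptide inhibits growth. However, inhibiting a small inoculum overnight is much easier than killing 2.5 × 10^7 CFU/mL in an hour. Your chains are short and tethered, so few can reach the membrane through the thick staphylococcal wall. Ultrafiltration removes free peptide, and PBS weakens its electrostatic action. Some loss of counts from contact killing or clumping is plausible, but probably little beside the several logs that heating can produce. Plating an aliquot just before irradiation would measure that contribution.

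Equal conversion also means similar bulk temperatures, and heat leaves a single nanoparticle too quickly to make much of a hot spot. The advantage of adhesion comes from many absorbers collecting on and around clustered bacteria, so I wouldn't expect an enormous shift.

Both survival curves should fall with dose, with the coated curve falling at lower concentrations, mainly because heat is generated where the bacteria are. Expect the clearest gap at low to intermediate doses, where bulk heating is only marginally lethal, and convergence at the detection limit if the highest doses make the whole well lethally hot.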